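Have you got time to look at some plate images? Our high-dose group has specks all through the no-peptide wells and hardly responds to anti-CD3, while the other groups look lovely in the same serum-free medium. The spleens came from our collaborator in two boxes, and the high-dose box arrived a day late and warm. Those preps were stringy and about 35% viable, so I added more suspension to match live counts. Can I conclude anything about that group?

From your description, you can't conclude anything about that group's response, though I haven't seen the images. Its positive control failed, so report it as not evaluable. Dose and shipping are completely confounded, which means this isn't evidence of high-dose suppression or toxicity either.

The warm, late box is much the likeliest cause. Dying cells release DNA, which explains the strings, and debris that leaves specks. Adding suspension matched the live counts but also put nearly two dead cells in for every live one, and the survivors were probably impaired. The other groups show that the medium and reagents work.

Here is what I'd do:

1. Compare the specks with real spots from a good group. Debris tends to be tiny, irregular or hard-edged, whereas secreted spots are round with a fading rim. Don't try to rescue the counts by subtraction or a new threshold.

2. Ask whether your collaborator has spare high-dose mice or cells frozen at harvest, and whether the animals or spleens looked abnormal. Repeat with some controls and a comparison group alongside.

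3. Ship overnight in tubes full of cold medium at 2 to 8°C, with a temperature logger and no direct contact with frozen packs. Send early in the week and mix the groups across boxes. If delivery is unreliable, have all groups processed and frozen there.

4. Process on arrival and aim for at least 80% viability. DNase I at about 50 to 100 µg/mL, followed by washing and a 70 µm strainer, helps with mild stringiness. Neither that nor dead-cell removal will restore function to these preps.

If promptly handled high-dose spleens also show poor viability or weak anti-CD3 responses, then investigate a treatment effect. Meanwhile, the groups from the good box can be analyzed normally.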